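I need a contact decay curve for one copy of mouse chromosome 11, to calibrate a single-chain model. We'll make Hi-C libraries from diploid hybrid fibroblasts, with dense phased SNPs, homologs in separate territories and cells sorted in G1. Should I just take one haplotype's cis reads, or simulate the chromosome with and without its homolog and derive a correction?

You would be letting one member of a pair stand for an isolated individual. That goes wrong when the members hold each other in shape, because filtering out one's signal leaves its physical influence behind. In flies, where homologs lie together, simulated unpairing makes decay shallower, probably through greater flexibility, although subtracting reads makes it steeper.

That effect requires the homologs to be in contact along their length. Yours occupy separate territories, so each already folds as a lone fibre, and there is no pairing constraint to release.

Use the phased reads. Keep confidently assigned cis pairs, balance the chromosome with the first two diagonals excluded, and take the median signal at each separation. Fit the log-log slope over the range that looks linear in your data, and calibrate directly against it.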